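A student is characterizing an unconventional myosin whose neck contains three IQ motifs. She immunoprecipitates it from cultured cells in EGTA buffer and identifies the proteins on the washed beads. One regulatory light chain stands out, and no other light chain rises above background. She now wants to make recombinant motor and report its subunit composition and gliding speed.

Most people would first assign all three motifs to the regulatory chain and supply it generously.

**Question 1. Why might that give the wrong speed?**

Washed beads retain whichever chain lets go most slowly. Calmodulin can be lost completely in EGTA even if it occupies most sites on the working motor in that buffer. Omitting it leaves vacancies, and surplus regulatory chain can slow gliding, probably by competing for those sites.

**Question 2. Which experiments would expose a missing partner?**

She should run parallel pulldowns in 1 mM EGTA and 1 mM calcium against bait lacking the motifs, since calcium can improve calmodulin recovery. Regardless of the outcome, she should coexpress both chains, purify with free calmodulin, and titrate each into EGTA gliding assays, alone and combined, covering 0–10 µM calmodulin.

**Question 3. Suppose calmodulin accelerates gliding and extra regulatory chain opposes it. What follows?**

She should provide the regulatory chain through coexpression only and use saturating calmodulin without calcium in assays. Reporting composition still requires the ratio between chains and the complex's mass, because a motor with nonnative chains can also reach full speed.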